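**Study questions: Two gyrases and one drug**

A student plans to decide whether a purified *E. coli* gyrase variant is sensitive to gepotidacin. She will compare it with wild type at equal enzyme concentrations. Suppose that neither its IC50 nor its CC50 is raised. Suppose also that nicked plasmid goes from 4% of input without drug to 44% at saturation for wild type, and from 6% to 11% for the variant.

**1. How do readings like these arise?**

The drug traps gyrase on nicked DNA, and nicking increases with dose until it levels off. CC50 marks the halfway point of each enzyme's own rise, so even a tiny rise can have a low, poorly constrained midpoint. IC50 comes from inhibition of catalysis. A resistant variant can keep both values while cleaving far less.

**2. Which calculation reveals the difference?**

Subtract each drug-free baseline from its saturated value, keeping the units as percentage of input. Wild type gives 44 − 4 = 40 points, and the variant gives 11 − 6 = 5, an eightfold loss. Omitting the subtraction would suggest only fourfold, and scaling each curve to its maximum would conceal the loss entirely.

**3. What should she conclude?**

Eightfold is not a cutoff, and the drop needed to make cells resistant isn't established. For the enzyme, however, a sensitive call requires that potency and net plateau both be largely preserved. She should give all three measurements and interpret this collapse as evidence of resistance.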